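How much does a faint signal rule out? In Arabidopsis roots, a fluorescent sensor should move to membranes when its target lipid rises, but it can stay put despite a large increase. Possibly native proteins outcompete it, or the lipid turns over too quickly.

In fly ovaries, a genetic driver can silence genes in cap cells where its fluorescent reporter is invisible, probably because silencing takes less activity than glowing does. Both readouts ask for more than the event being studied.

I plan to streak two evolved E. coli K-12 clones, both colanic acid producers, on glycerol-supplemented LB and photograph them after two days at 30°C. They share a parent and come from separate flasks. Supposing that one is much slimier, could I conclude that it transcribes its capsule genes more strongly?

I too would be reading through an intermediate step, which can conceal plenty of activity. Transcription is my lipid or silencing, and slime my fluorescence, so I could badly underrate the drier clone.

I could only describe the colonies and call the ranking undetermined. Mucoidy probably depends largely on shedding, and a clone with anchored polymer may express much more, though dryness doesn't prove that. I'll compare wza by RT-qPCR against 16S rRNA and the parent, in growing and stationary broth cultures. Since anchored capsule can keep cells afloat, I'll first spin 1 ml at 3,300 × g for 10 minutes, and extract whole culture if it stays turbid.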